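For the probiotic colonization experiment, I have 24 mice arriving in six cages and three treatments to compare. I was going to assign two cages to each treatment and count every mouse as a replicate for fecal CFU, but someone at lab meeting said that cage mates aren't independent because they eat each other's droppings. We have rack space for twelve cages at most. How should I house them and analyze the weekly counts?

Use twelve cages of two, with four cages per treatment. Your colleague is right that the cage is the replicate, so this raises your n from two to four.

1. Pair mice within their shipping cages to limit fighting, and acclimatize for a week.
2. Randomize so that pairs from the same shipping cage get different treatments, balancing sexes.
3. Plate weighed, fresh pellets from each mouse at baseline and weekly, at a fixed time after dosing. Change gloves between cages.
4. Analyze log10 CFU per gram in a mixed model with treatment, week and their interaction, plus random effects for cage and mouse within cage. Treat zeros as below detection.

More simply, run an ANOVA on each cage's average log count across weeks. Either way, expect to detect only fairly large differences.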